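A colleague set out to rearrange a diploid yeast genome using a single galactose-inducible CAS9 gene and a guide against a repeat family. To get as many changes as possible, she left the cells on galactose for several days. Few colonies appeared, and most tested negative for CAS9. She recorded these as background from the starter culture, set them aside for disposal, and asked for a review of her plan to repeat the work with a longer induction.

Such colonies are most likely made during the induction. Cutting at repeats raises loss of heterozygosity (LOH) and aneuploidy by orders of magnitude, and either can take away a heterozygous CAS9. A cell that loses the gene stops changing but keeps its damage, whereas one that keeps cutting usually dies. Spontaneous loss in the starter culture is therefore a poor guide to what survives.

Her rejected colonies probably average about three alterations each, apart from aneuploidy, with roughly half being structural. A few hours of induction yields about the same, so a longer run would gain little. I recommend these changes.

1. She should rescue the colonies and keep their CAS9 genotypes on record.
2. For new clones, she should use two to four hours of galactose followed by glucose, which most cells survive. Continuous induction calls for about a thousand times as many cells.
3. She should get rid of the guide plasmid before analysis, since CAS9 expression leaks on glucose.
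4. She should sequence a small batch, treating each paired terminal deletion and duplication as one candidate rearrangement. Long reads or chromosome gels will confirm these and reveal balanced events. The event that removed CAS9 belongs in its own column because it was selected.
5. She should verify that almost all deletion and duplication breakpoints lie in the targeted repeats. LOH breakpoints usually lie elsewhere, and that alone is no evidence of off-target cutting.
6. She should derive rates only from pulsed cells, dividing events by clones and assuming one division. Lingering Cas9 makes this approximate, and exposure on her original plates is unknown.

Support for these figures is limited, and the order of events is inferred, so her pilot should include both regimens. The figures do not cover haploids, additional CAS9 copies or repeated pulses.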